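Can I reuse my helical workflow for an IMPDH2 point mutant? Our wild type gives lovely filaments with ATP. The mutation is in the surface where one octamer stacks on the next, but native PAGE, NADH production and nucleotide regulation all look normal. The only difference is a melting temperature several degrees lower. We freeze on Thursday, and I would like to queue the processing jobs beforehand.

Queue single-particle picking first. An altered stacking surface and lower stability warn that you may get mostly free octamers, which a tracer would miss. Octamers can work without polymerizing, and gel bands cannot establish that filaments exist in ice. Use octamer-sized blobs, a box 1.5–2 times the longest axis, a larger pick for pairs and no helical symmetry. This advice rests on sparse imaging of another enzyme, and some interface mutants still polymerize, so freeze matched wild type and add tracing if your mutant's micrographs show filaments.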